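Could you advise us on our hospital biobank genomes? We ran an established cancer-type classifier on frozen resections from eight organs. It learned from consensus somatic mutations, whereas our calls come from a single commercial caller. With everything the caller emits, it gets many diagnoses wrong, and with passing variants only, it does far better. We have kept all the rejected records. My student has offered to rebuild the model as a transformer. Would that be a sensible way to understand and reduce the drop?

Hold off on the rebuild. Attention networks, count-based networks and random forests can all deteriorate on raw calls. Your student's time is better spent checking whether a single recurring miscall does most of the harm.

Rejected records look miscellaneous, so it is easy to underestimate severalfold what deleting one kind will achieve. Yet that can restore something like 80% of the lost accuracy. The probable reason is that a consistent error skews both the spectrum and the regional mutation counts, and shrinks the real signal after normalisation.

I would proceed as follows.

1. Split off a validation group. On the remaining resections, record raw and filtered accuracy with the existing model, taking the mean of repeated runs if it draws mutations at random.
2. For each cancer type, tabulate the 96 trinucleotide substitution classes in rejected, accepted and training variants. Shortlist those most overrepresented among the rejects in several unrelated organs.
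3. Examine the surrounding reference for each shortlisted class, paying particular attention to homopolymers.
4. Make one copy of the raw files per suspect, and delete only that suspect. Select by filter label or repeat context, because erasing the entire class would also erase real biology. Leave every other rejected record in place, so that any improvement has one explanation.
5. Rescore and calculate (new accuracy − raw accuracy) / (filtered accuracy − raw accuracy).
6. Repeat the best deletion in the validation group, alongside a control that loses an equal number of rejects from other classes. If all the individual gains are small, combine suspects progressively.

Trust your own fraction over my 80%, which has limited support and may not apply to your platform. Continue to issue predictions from fully filtered files, since a targeted deletion recovers only part of the loss. If those still trail the classifier's original performance, investigate caller and patient differences separately.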